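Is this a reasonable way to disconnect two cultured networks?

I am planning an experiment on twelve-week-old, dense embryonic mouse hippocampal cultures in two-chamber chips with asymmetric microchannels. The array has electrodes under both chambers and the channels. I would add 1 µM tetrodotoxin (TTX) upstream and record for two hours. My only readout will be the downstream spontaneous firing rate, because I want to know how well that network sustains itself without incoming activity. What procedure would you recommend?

The standard approach is upstream TTX, and its weakness appears when you stimulate the connecting axons. Most downstream evoked responses then disappear, probably because the drug reaches the axons in the channels. For that kind of experiment, the glutamate antagonists CPP and CNQX are the default.

You are measuring only the spontaneous rate, however, and only for two hours. That rate holds steady for about three hours under upstream TTX, and nothing in your measurement requires the channel axons to be excitable. Your choice is suitable, and I would proceed as follows.

1. Record baseline spontaneous activity in both chambers. Choose your electrodes and spike detection settings now, and keep them fixed throughout.
2. Exchange the upstream medium without any drug and record again. This shows how much the rate moves with handling alone.
3. Add TTX upstream to a final concentration of 1 µM, and note the time.
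4. Maintain the downstream fluid about 2 mm above the upstream level. The resulting pressure of roughly 17 Pa opposes spread toward the network you are measuring. Use the same levels for the sham.
5. Drop the first 20 minutes after any handling from the analysis, so that the disturbance is not counted as a drug effect.
6. Confirm on the upstream electrodes that spiking has stopped, and continue recording until two hours after the addition.
7. Divide the downstream recording into equal time bins. For each bin, divide the spike count by its duration and by the number of electrodes, then compare the result with the same culture's baseline and sham rates.

Expect a silent upstream chamber and a downstream rate close to its earlier value. That would support the conclusion that the downstream network maintains its firing rate without upstream spiking over this period. Run the experiment with TTX as planned.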